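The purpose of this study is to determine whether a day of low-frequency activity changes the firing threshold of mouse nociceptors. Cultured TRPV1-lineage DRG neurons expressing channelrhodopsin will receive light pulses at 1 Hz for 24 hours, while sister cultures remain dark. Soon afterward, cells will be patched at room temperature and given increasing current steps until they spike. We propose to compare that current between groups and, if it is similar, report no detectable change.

The issue for interpretation is whether similar step thresholds could conceal a loss of excitability. They can after 24 hours in 30 mM KCl. Small mouse DRG neurons treated that way need more ramp current and produce fewer spikes to strong steps, commonly with no clear movement in step rheobase. Such experiments require ramps in every cell, retention of ramp failures, and steps extending to four times rheobase.

Our treatment is a day of 1 Hz optical stimulation in TRPV1-lineage neurons. In these cells, that regimen changes neither step nor ramp rheobase, and strong steps give the same answer. There is no discrepancy for the added stimuli to uncover, so the ordinary analysis applies.

1. Confirm on spare coverslips that the light pulses evoke spikes, so that a negative result cannot be attributed to failed stimulation.

2. Interleave stimulated and dark cells from each preparation, matching the time between leaving the incubator and recording.

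3. Apply seal and access criteria fixed in advance, with the analyst unaware of group, and list exclusions for each condition.

4. Hold each neuron at −60 mV and deliver 1 s steps in 10 pA increments, to a maximum of 1 nA. Define rheobase as the smallest step that produces an action potential, and report any cell that never fires.

5. Estimate the stimulated-minus-dark difference with a model that accounts for cells coming from the same mouse. Plot individual cells together with the mean for each animal.

6. Give the difference in picoamperes with its 95% confidence interval, so that readers can see how large a shift remains compatible with the data.

If the groups do not clearly differ, we will report that 24 hours of 1 Hz stimulation produced no detectable change in the firing threshold of TRPV1-lineage nociceptors, and we will close the experiment without further stimulus protocols.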